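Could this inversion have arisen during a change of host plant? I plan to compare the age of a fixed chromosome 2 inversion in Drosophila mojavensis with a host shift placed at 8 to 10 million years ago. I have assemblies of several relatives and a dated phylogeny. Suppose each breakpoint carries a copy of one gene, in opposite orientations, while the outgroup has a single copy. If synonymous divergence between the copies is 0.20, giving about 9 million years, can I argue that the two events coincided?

Not from that number. In Drosophila, breakpoint copies can be older than the inversion, and their divergence then overstates its age. A gene duplicates after the outgroup splits off, and an inversion later breaks between the copies. Your outgroup has one copy under that history, just as it would if staggered breaks had made the duplication and inversion together. The evidence for this age gap is synonymous divergence in a single gene pair, but you should still base your comparison on the species that share the inversion.

1. Score each relative for the inversion and mark the carriers on your dated tree. The inversion normally falls between their common ancestor and their split from the closest noncarrier. This step matters most. Expect an interval a few million years wide, as reliable as the species dates.
2. Align the breakpoint regions with each other and with an uninverted genome to delimit the duplicated sequence. Start with BLASTN at an E-value of 1e-3 and word size 7. Treat each duplicated pair separately, since one inversion can carry both old and new ones.
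3. For intact genes, confirm with a gene family tree that both copies are co-orthologs of the outgroup gene, and use synonymous sites. For duplicated segments, use noncoding sites.
4. Calculate T = K/(2r), where K is divergence and r is 0.0111 substitutions per site per million years. Your value gives 0.20/0.0222, or about 9 million years.
5. Use that date as a working estimate if it fits the interval. If it is clearly older, report it separately as the duplication age.
6. If the order is unclear, inspect the closest noncarrier. Adjacent orthologs of both copies show that duplication came first, while a single copy is inconclusive.

Then compare the host shift with the interval. If the carriers split from their closest noncarrier only 4.5 million years ago, for example, report that the inversion postdates the shift and drop the argument that they coincided.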